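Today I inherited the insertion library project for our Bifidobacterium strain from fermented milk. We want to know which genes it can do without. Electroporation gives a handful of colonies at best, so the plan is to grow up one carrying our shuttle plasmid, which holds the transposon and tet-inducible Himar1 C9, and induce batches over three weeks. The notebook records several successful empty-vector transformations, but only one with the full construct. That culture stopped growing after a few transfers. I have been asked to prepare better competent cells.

Better competent cells would not explain or fix the loss of an established line. I suspect that C9 is acting before induction, wrecking donors or essential genes a little in each generation, though nobody has measured that here.

For a short expansion on a temperature-sensitive vector, I would normally try C9. Here it has already faltered, and I need the strongest enzyme that lasts three weeks. I will build E137K with glutamine 131 restored, behind the tet promoter and a theophylline riboswitch. That arrangement persists and still transposes in Chlamydia, but I must check it in our strain.

First I will passage it under selection for at least three weeks beside empty-vector, transposon-only and transposase-only controls. If it alone fades, I will fall back to Q131R alone or wild type.

Then I will test the inducers individually and combined, and induce extra cells to offset the lower activity. I will sequence uninduced cultures too, count only unique chromosomal junctions, and pool separate inductions until deep sequencing shows a plateau.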